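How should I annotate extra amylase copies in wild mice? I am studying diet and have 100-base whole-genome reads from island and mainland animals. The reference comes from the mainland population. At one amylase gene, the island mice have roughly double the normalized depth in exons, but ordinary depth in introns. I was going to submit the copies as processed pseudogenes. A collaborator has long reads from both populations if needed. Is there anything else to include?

You need evidence of structure before using that label. Full-length copies with conserved exons can give your pattern if their introns are too divergent for 100-base reads to map.

Get those long reads and align them twice. First use a genomic aligner. Island-specific excess across the entire gene, with many more intronic than exonic variants, points to complete duplicates. Then run the candidates, including clipped and unmapped reads, through GMAP or another splice-aware aligner. Reads passing straight from exon to exon support retrocopies. Ordinary NGM-LR or BLASR settings can lose such reads, so finding no excess in the first pass rules nothing out. Keep both passes, as the second can leave most normal genomic reads unmapped.

Meanwhile, search your short reads for island-specific exon-exon junctions, and assemble clipped ends and unmapped mates to see where they lead.

The evidence for these errors comes from one fish group, so check that your interpretation fits every alignment in several mice. Until then, write "amplified exons, structure unresolved." Neither structure tells you whether the copies function.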